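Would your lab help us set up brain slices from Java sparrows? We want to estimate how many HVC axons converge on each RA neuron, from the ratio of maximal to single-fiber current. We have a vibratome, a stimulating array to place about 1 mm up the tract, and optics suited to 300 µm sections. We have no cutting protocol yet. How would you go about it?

Gladly. The demanding part is keeping a millimeter of tract inside tissue less than a third as thick. With those proportions, even a moderate mismatch between blade and fibers interrupts many of them, and an interrupted connection looks just like one that never existed. Any HVC axon cut between your array and RA would be missing from the maximal current, so you could mistake a poor plane for low convergence in this species.

The natural choice would be parasagittal. In zebra finches, however, that plane reportedly keeps fewer inputs than an oblique one, even though HVC and RA are about equally lateral. The axons probably swing out of it. This rests on little evidence, and your sparrows may need a different tilt.

Start by building the zebra finch ramp, at about 26°. Halve the brain along the midline and glue one half on its cut face, with the dorsal edge at the bottom of the slope. Cut the other half flat. From each, take the slice with the most RA and incoming fibers, find the most effective electrode pair, and increase the stimulus until tripling it adds nothing. Repeat in a few birds, trying neighboring angles if needed. Use the plane that gives the largest maximal currents, with comparable single-fiber responses, for all your counts.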